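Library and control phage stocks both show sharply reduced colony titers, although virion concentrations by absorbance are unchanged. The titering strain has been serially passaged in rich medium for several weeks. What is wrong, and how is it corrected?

The titering strain has most likely lost its F′ episome or stopped making good F pili. Assuming these are filamentous phage, they need the pilus to infect, and weeks of unselected passage allow uninfectable cells to take over. Both stocks falling together with unchanged particle counts suggests that the phage are fine.

Discard the passaged culture and streak an early frozen stock under F′ selection. Use proline-free M9 glucose agar with thiamine for TG1, or tetracycline for XL1-Blue and ER2738. Grow a colony at 37°C to an OD600 of 0.4 to 0.6 and use it promptly, since chilling or overgrowth reduces piliation. Infect for 30 minutes at 37°C without vigorous shaking, then plate.

To confirm, titer the control phage on old and fresh cells side by side, including uninfected cells as a blank. Recovery on fresh cells places the fault in the host. A stray filamentous infection acquired during passage can cause the same resistance, and has the same remedy. If both titers stay low, check the selection plates and test freshly made control phage, because absorbance also counts particles with damaged pIII.

In future, start each culture from a selective plate no more than a couple of weeks old. Repeat any selection round recovered in the suspect cells, since it may have lost diversity.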